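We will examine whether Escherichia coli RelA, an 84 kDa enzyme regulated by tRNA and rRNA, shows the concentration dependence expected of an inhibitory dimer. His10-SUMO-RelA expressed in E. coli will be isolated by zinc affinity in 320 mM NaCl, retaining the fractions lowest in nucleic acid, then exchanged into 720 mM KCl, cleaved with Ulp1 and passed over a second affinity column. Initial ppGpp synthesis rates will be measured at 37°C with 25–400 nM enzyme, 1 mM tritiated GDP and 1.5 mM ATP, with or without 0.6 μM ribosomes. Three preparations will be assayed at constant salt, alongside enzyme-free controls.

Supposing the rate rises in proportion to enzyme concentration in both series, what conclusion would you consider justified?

A proportional rate means constant activity per molecule over a sixteenfold range. If that wrongly argued against an inhibitory dimer, the cause would have to be common to all three preparations and invisible in enzyme-free controls.

One candidate is cellular RNA carried through purification, which could alter activity or hold RelA molecules apart. To conceal dimerisation, it would have to occupy much of the enzyme. However, the fractions lowest in nucleic acid are selected, 720 mM KCl weakens electrostatic binding, and a second column follows. RNA also absorbs so strongly that near-stoichiometric contamination would be obvious in the A260/A280 ratio. Traces might shift the slope, but are unlikely to straighten a curve.

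The other candidate is an equilibrium outside the tested range. An inactive dimer with a dissociation constant of 1 μM would lower specific activity by roughly 30% between 25 and 400 nM, which should be detectable, whereas much weaker association would be missed. A very tight inactive dimer would give approximately square-root dependence. Proportionality would instead require a dimer that stays assembled and supplies the measured activity itself, or one that never exchanges subunits. These are special cases for which the data give no support.

The justified conclusion is that RelA shows no concentration-dependent self-inhibition from 25 to 400 nM under these conditions, with or without ribosomes. This argues against reversible inhibitory dimerisation as its control in that range. It is compatible with intramolecular autoinhibition, but does not prove that mechanism or establish that RelA is monomeric.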